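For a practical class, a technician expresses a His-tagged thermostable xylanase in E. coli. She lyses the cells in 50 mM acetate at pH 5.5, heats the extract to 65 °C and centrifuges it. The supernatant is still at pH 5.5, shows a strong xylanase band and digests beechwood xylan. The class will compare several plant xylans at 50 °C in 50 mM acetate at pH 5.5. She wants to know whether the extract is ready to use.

**When can heat enrichment give a misleading impression of solubility?**

It can mislead when enzyme is heated at neutral pH and then acidified, because the recovered protein may precipitate. Unheated affinity purification is useful in that situation.

**Does that apply to this extract?**

No. It was heated and clarified in the assay buffer, so the enzyme is already soluble at pH 5.5 and faces no pH drop.

**What should the technician do?**

She should use the heated supernatant as planned. A routine pilot confirming solubility and beechwood xylan digestion over the class incubation time is enough.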